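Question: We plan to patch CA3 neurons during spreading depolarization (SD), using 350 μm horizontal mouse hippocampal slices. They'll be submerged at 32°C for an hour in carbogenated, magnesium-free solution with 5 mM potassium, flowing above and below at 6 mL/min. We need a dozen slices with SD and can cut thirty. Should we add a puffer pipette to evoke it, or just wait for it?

Best answer: People often fear that submerged tissue will suffocate, but your fast, carbogenated flow takes care of that.

The bigger question is whether you can count on an event arising unprompted, since that depends on the preparation as well as the solution. Waiting goes badly with submerged rat slices, which mostly give seizure-like events and little or no SD. It also goes badly with mouse slices superfused only from above, where about one in five obliges.

You have mouse tissue with flow on both sides, so expect SD in about four slices out of five, comfortably more than you need. Skip the puffer and record for the hour as planned.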